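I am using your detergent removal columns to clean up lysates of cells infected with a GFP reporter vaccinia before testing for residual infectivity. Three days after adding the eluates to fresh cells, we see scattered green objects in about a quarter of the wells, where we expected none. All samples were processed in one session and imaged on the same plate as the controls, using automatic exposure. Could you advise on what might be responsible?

The likeliest cause is autofluorescent debris or dead cells exaggerated by automatic exposure, which brightens wells that contain little signal. However, low-level surviving virus can also produce scattered positive wells, so please treat the samples as infectious until this is resolved.

First, reimage at one fixed exposure that shows single infected cells clearly in your positive control. Include untreated wells, add brightfield and red channels, and revisit the same fields after 24 to 48 hours.

- Debris, resin particles and dying cells often fluoresce in both channels and do not form spreading foci. If the monolayer looks damaged, suspect detergent carryover and reduce the column load or dilute the eluate over more cells. For resin particles, check the spin speed and prewash steps.
- GFP carried over from the lysate can survive mild detergent and pass through the column. It is green only, is present from the start, and stays constant or fades. Wash the cells after adsorption and take a day zero image.
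- Infectious vaccinia gives whole green cells that round up and form expanding foci. Positives clustered near the live control suggest transfer between wells, so put that control on a separate plate and handle it last. Positives that follow particular lysates suggest incomplete inactivation, which is plausible because vaccinia is relatively detergent tolerant for an enveloped virus.

The deciding test is to freeze and thaw the suspect wells and passage the material onto fresh cells. New spreading foci mean live virus, and a rise in viral DNA by qPCR can settle ambiguous images.

In the repeat, include column-processed uninfected lysate and lysis buffer, plus a low-dose virus spike into blank eluate to show that infection remains detectable. Also check virus recovery through the column, since losses could give false negatives. If growth recurs with the controls separated, revalidate the inactivation step with your biosafety officer, as the columns cannot be relied on to remove infectivity.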